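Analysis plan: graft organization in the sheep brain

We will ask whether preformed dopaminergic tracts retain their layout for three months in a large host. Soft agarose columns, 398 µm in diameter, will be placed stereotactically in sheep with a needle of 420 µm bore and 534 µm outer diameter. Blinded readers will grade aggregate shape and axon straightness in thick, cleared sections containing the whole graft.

The conventional choice would be to insert an open needle and attribute poor grades to degeneration. In rat brain, however, that technique occasionally compresses agarose-encased grafts and crimps their axons at placement, whereas sheathed grafts keep distinct zones without visible compaction. The basis is a limited set of histological observations, with the techniques not compared directly. Whether this extends to larger brains is open, so we will treat compression as possible.

Each loaded needle will carry a 2 cm Isoplast 2510 sheath (559 µm inner diameter), its end heat-sealed, trimmed to 0.5 mm and cut three times lengthwise. After opening the dura and reaching depth, the surgeon will fix the needle, pull the sheath up to break the seal, and withdraw both over a clamped plunger.

An initial animal will provide day-zero grafts. Compaction there will prompt imaging of spare columns before loading and after release into medium, and correction of any handling that deforms them. We expect well-separated, uncompacted zones, in which case the three-month cohort will proceed with sheathed delivery and be graded against those images.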